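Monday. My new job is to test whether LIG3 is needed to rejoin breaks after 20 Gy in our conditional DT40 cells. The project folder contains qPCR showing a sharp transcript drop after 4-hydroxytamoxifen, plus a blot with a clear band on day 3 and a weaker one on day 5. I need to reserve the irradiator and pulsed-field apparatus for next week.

Day 5 is tempting, but apoptosis should be under way by then, and fragmented DNA could look like failed repair. What I need to know is when the enzyme stops working. That should be days 2 to 3, despite the band. Other groups have had mixed results, so I will check this week.

I'll take daily whole-cell extracts through day 5, adding day 3.5, with apoptosis scores and uninduced partners. Crude extract will do, since LIG3 accounts for most of its plasmid joining. Each reaction gets 1 µg of extract and 50 ng of cohesive-ended linear plasmid, with ATP and magnesium, for an hour at 25°C. After removing protein, I'll quantify products/(products + linear substrate) on agarose against control dilutions. I want no joining at either 0.5 or 5 µg, and recovery with 5 ng of purified LIG3.

I'll provisionally book days 3 and 3.5. Normal rejoining would not mean depletion failed, because the cells still have LIG4 and LIG1. Either outcome needs confirming in nulls rescued by another mitochondrial ligase.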